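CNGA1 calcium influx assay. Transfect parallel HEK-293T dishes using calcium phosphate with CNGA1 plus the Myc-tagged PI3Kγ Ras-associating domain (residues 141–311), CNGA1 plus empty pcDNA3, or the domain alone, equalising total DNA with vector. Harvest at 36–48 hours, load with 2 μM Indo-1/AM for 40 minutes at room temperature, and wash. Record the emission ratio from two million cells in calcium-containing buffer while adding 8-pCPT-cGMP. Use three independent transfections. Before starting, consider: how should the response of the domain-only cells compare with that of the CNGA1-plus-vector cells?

I'll start with what Indo-1 reports, which is free calcium in the loaded cells, whatever its source. 8-pCPT-cGMP crosses the membrane and opens CNGA1, which forms functional, calcium-permeable channels on its own. The domain is a soluble protein fragment with no pore or kinase activity, so it offers calcium no route in.

Could anything else give a signal without the channel? HEK-293T cells have no appreciable native CNG conductance. The analogue can activate protein kinase G, but that is unlikely to produce a calcium rise in these cells comparable to influx through overexpressed channels. It also absorbs mainly at wavelengths well below those used to excite Indo-1, so I expect little optical interference. Dye leaking into the calcium-containing buffer could raise the ratio slowly, but that drift would appear in every group and would not begin with the addition.

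I also wonder about expression. If the domain failed to express, the domain-only trace would be flat, just as it would with good expression, so that cannot change this prediction. Variation in CNGA1 expression would change the size of the positive response, but only a near failure of transfection or surface delivery would erase it, which is unlikely in these readily transfected cells. Expression matters more when comparing CNGA1 with and without the domain, where I would want Myc and channel blots, ideally with surface channel levels, before attributing a difference to gating.

I expect the domain-only cells to stay essentially at baseline, apart from slight drift or a mixing artefact, while the CNGA1-plus-vector cells show a clear rise in the calcium-bound to calcium-free emission ratio after 8-pCPT-cGMP. The flat trace would show that the response requires CNGA1. Whether the domain regulates the channel is answered by the cotransfected cells.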